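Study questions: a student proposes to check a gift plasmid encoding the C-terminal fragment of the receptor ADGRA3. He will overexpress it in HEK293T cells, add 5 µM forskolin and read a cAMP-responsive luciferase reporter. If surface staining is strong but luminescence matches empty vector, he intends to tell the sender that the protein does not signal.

**Why would that conclusion be unsound?** Under these conditions, the fragment's stimulation through Gs and inhibition through Gi/o nearly cancel.

**What should he run instead?** He should titrate the plasmid at 0, 5 and 50 µM forskolin, with and without pertussis toxin S1 to uncouple Gi/o (Gz excepted). Each signal is divided by that of vector wells matched for total DNA and treatment.

**What if the direction flips or S1 reveals an increase?** He should read the flat result as masked signaling and confirm it by comparing Gs knockout with parental cells at 5 µM.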